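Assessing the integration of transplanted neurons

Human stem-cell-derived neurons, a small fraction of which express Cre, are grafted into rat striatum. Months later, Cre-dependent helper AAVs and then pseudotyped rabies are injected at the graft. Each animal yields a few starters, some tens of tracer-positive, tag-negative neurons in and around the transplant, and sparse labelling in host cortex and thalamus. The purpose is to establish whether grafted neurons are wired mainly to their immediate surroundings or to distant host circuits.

A missing tag does not prove that a neuron was labelled across a synapse. Helpers reach many cells around the needle, and slight Cre-independent TVA expression lets the tracer enter some directly. Split-ATG constructs do not abolish this. With so few starters, these cells may equal the true local inputs, making a graft appear more isolated than it is.

The essential control is a group of rats carrying equivalent grafts without Cre. They receive the same virus lots and doses at the same coordinates, are sampled alike, and survive equally long after tracing, because labelled cells accumulate. Background in human grafts cannot be assumed from mouse tissue, so these animals must establish both its size and its absence from cortex and thalamus.

The corrected ratio is (mean local count − mean control local count)/mean distant count. Each animal is then reassessed with the greatest control count subtracted. Those left at or below zero are retained, with local labelling described as indistinguishable from background. Raw, control and corrected values are all reported, and predominantly local wiring is claimed only if it survives subtraction.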